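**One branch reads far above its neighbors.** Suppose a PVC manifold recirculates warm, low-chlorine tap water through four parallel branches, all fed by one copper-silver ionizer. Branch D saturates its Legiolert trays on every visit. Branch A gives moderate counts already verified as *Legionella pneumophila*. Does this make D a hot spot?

That is not yet established. False positives can saturate one location while another gives real positives, although how often is unknown. Branch A therefore cannot validate D.

Save the trays and submit five to ten randomly picked positive wells from each unverified branch for *L. pneumophila* qPCR, alongside a spiked aliquot. If the spike fails, dilute or purify and rerun. Never delay urgent protection of vulnerable users.

If D consistently confirms, treat it as a hot spot. If its wells fail despite a working spike, distrust its count, keep checking its trays, and assess it by plating.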